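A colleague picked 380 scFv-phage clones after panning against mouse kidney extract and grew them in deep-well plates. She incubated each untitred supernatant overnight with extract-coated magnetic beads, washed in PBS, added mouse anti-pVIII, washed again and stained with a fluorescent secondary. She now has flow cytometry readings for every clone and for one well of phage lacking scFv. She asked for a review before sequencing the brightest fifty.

The step to reconsider is the first wash. Some phage stay stuck to the beads nonspecifically and are then stained, so her brightest clones may include high producers that recognise nothing.

I would repeat the screen with the free phage still present during primary staining. After the overnight incubation, she should add anti-pVIII straight to the mixture at 1 µg/mL and shake for an hour at room temperature. Only then should she pellet the beads, wash once in PBS and add the secondary. This can make background lower and less dependent on titre. Free phage probably absorb spare antibody while leaving enough to reveal binders, although that explanation is untested.

The support comes from one system, and her single control well cannot show how background changes with titre. She should first run phage lacking scFv from 10^8 to 10^10/mL through both workflows and keep the flatter, less variable one, checking that a known binder stays visible. Clones reaching twice the average of that series, an arbitrary but usable cutoff, can then be titred, sequenced and tested on kidney sections.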